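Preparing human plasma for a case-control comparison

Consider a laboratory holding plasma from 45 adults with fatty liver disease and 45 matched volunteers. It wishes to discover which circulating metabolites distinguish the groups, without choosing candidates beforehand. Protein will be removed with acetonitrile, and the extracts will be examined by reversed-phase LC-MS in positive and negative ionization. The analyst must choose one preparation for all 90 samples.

Analysts usually add acetonitrile straight to plasma, but this can leave signals weak and variable, possibly by trapping protein-bound metabolites in the pellet. Instead, first bring the plasma to 1% formic acid. Mix 11.1 µL of 10% acid into 100 µL, then precipitate with about 440 µL of cold acetonitrile. Intensity typically increases in both polarities, and reproducibility improves chiefly in positive mode. Lower concentrations are insufficient, and acidifying the finished extract recovers nothing. Because evidence comes from one laboratory, confirm the benefit with five pooled replicates per preparation.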